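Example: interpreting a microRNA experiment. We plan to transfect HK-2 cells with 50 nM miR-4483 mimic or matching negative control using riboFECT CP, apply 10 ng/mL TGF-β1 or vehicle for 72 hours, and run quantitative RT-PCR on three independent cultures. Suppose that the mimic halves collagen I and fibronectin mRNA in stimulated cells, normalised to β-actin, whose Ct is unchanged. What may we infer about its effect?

The important detail is that the comparison is with a matching negative control. Transfection can stress cells, and damaged cells might make less matrix mRNA, but both groups receive the same reagent and the same 50 nM of duplex for the same time. Any general toxicity is therefore shared. To explain the result, damage would have to be specific to the mimic's sequence and lower both matrix transcripts while sparing β-actin. Simple cell loss would be cancelled by normalisation, and widespread RNA decay would tend to raise the β-actin Ct, which has not moved. Nothing here points to dying cells.

Provided the three cultures agree, we may infer that the miR-4483 mimic lowers collagen I and fibronectin mRNA by about half in TGF-β1-stimulated HK-2 cells, equivalent to roughly one extra PCR cycle. This supports an antifibrotic effect at the transcript level, whether the microRNA binds these messages or acts upstream of them. The vehicle groups will show whether it also lowers basal expression or mainly blunts the induction by TGF-β1.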